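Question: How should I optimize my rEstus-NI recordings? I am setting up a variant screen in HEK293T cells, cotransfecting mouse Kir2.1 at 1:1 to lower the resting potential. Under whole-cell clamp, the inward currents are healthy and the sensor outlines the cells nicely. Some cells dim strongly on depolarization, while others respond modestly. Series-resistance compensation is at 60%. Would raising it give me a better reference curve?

Best answer: It probably won't be enough, because Kir2.1 changes the sensor itself. At that DNA ratio, expect to lose about half the response, with a positive midpoint shift. Cells rich in channel may barely respond, however good their currents and labeling look.

To check, prepare sensor alone, sensor with Kir2.1, and sensor with nonconducting Kir2.1-V302M. Step from −120 to +80 mV and normalize each cell to its fluorescence at −120 mV. Calculate ΔF = F(−120) − F(+80), then loss = 1 − ΔF(with channel)/ΔF(alone). For the conducting channel, plot ΔF against current density at −120 mV. Smaller signals at larger currents suggest interference, and a similar loss with V302M rules out current-driven clamp error.

Above all, replace the channel before screening. Each mutant can suffer a different loss, which scrambles your ranking. Chicken Kir2.2 costs rEstus-NI only about a tenth or less, although you must find a DNA dose that gives your desired resting potential. Confirm that several variants keep their amplitudes, midpoints and order with it.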